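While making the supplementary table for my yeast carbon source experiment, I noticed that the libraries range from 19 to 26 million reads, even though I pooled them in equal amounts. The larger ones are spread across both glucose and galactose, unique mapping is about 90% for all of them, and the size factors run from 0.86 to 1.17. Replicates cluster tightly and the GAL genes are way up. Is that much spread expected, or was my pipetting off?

That spread is entirely expected, and your pipetting was fine. A range of 19 to 26 million is only about 15% either side of the middle, which is a well-balanced pool. Library quantification is commonly off by 10 to 20%, and small differences in fragment size and clustering efficiency add to that, so even twofold ranges are routine.

Your size factors of 0.86 to 1.17 are about what those depths predict, and normalization already accounts for them. Depth doesn't track carbon source, mapping is consistent, and the tight replicates and GAL induction show that the experiment worked. Even your smallest library is ample for differential expression in yeast, so there is no reason to downsample or resequence.

Go ahead and finish the table with each library's condition, replicate, total reads, unique mapping percentage and reads assigned to genes. Say in the legend whether the numbers are reads or read pairs, and pool the same way next time.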